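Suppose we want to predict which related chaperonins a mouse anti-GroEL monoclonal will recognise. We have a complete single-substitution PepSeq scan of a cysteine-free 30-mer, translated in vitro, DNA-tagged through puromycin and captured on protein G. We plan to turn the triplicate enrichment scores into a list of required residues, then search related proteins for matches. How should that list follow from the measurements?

Enrichment combines binding with probe quality, presentation and recovery. A variant's drop could come from any of these, so one drop cannot establish a required residue.

Here, introduced cysteine can lower enrichment at any position. Counting those losses would add false requirements and wrongly reject related proteins. Other flanking replacements can also move scores, without consistent direction by amino acid.

It follows that evidence must agree across replacements. Check distant cysteine variants against serine, alanine and wild type, excluding cysteine if it consistently differs. Search using only positions where most varied substitutions abolish binding.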